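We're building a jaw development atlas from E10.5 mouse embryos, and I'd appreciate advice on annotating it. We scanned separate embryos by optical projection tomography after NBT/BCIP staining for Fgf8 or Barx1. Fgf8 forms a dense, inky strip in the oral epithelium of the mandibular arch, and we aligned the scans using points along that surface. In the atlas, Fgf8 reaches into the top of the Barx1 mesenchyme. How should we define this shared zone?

Your alignment points sit on the same thin epithelium that carries the inky stain. Such dense precipitate suppresses the autofluorescence needed to locate that surface. In limb buds, this sends mapped epithelial signal into the mesenchyme, rather than outward to leave a gap. I'm extrapolating to the jaw, so look for holes in your anatomy channel.

1. Annotate the zone as a probable artefact for now.
2. Redo Fgf8 with peroxidase-linked antibody detection and fluorescent tyramide, without glutaraldehyde.
3. Prepare an unstained reference of matching stage in 4% paraformaldehyde with 0.2% glutaraldehyde.
4. Landmark the now visible epithelium, the arch junctions and proportional positions along the arch. Confirm that a thin-plate spline matches the anatomy before using it on the expression channel.
5. Measure the remaining overlap. Since Fgf8 is epithelial here and Barx1 is mesenchymal, that depth estimates your error. Mark comparable overlaps between other genes as unresolved.

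The zone will probably narrow without disappearing. An atlas made by warping cannot dependably distinguish layers in contact, so take your epithelial and mesenchymal annotations from sections.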